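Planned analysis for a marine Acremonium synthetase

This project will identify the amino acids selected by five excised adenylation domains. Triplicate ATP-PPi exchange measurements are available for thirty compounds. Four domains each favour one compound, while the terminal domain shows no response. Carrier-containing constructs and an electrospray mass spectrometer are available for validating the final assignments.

Reporting the terminal domain as nonfunctional could mistake a lack of reverse reaction for a lack of adenylation. We will therefore first reassay all thirty compounds overnight with enzyme, ATP, magnesium and 150 mM hydroxylamine, which traps the forward product. Hits will be ranked by blank-corrected absorbance at 540 nm after acidic ferric chloride addition.

Validation will seek an intact-mass increase of amino acid mass minus 18.01 Da on the phosphopantetheinylated construct. Because repeated loading can mask that increase, substrate and ATP will be restricted to approximately two equivalents.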